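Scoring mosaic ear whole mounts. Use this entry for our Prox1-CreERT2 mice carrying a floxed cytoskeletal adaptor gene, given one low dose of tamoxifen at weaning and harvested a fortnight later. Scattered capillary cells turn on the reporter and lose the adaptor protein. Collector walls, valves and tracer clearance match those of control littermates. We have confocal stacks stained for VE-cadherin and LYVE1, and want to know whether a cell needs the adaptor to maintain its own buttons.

1. Compare deleted capillary cells with undeleted cells in the same vessel. They share drainage, tamoxifen exposure and staining, so this isolates the effect of gene loss. Internal controls become unsafe when collectors are badly damaged, since even unrecombined capillaries feeding them can develop disordered buttons. Our collectors are intact and clear tracer normally, so the ordinary mosaic comparison holds.

2. Select vessels by their blind ends as well as LYVE1. This keeps the naturally continuous junctions of collectors out of the sample.

3. Choose reference cells that do not touch a deleted cell, and list mixed borders separately. Each junction belongs to two cells, and either could affect it.

4. Measure button length, spacing and orientation with the reporter channel hidden, so that genotype cannot influence tracing.

5. Calculate the deleted mean minus the reference mean for each mouse, and test these differences across animals. Cells from one ear are not independent replicates.

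6. Report a consistent defect confined to deleted cells as evidence of a cell-autonomous requirement, because it follows genotype within a healthy network.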